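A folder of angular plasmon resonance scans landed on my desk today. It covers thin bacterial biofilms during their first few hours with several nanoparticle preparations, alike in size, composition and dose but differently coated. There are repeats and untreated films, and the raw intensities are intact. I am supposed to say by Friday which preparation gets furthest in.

With runs this short, I can't trust the angle, since a slackening biofilm can send it downward with or without penetration. Particles reaching the base should show up earlier as a shallower dip. I will fit each dip's minimum reflectivity, subtract the injection value, and remove the untreated films' drift. Quick, large, lasting gains that exceed the variation between repeats will rank highest. The approach is only lightly tested, so I will request confocal images, remembering that rearranged biomass can also raise the minimum and weak scatterers may leave it flat.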